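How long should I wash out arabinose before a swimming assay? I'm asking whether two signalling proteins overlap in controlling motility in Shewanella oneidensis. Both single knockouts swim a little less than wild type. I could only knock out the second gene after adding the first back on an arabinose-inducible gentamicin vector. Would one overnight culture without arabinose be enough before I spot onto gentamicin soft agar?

The standard move is to drop the inducer and keep selecting, but no washout stops a promoter from leaking. Leftover protein can make your double resemble a single, while gentamicin and the vector can alter halo size themselves.

You may not need the vector anymore. Allelic exchange can miss viable mutants through crossover bias or a small fitness cost.

Bank a stock and subculture a few independent lines in plain LB, 1:1,000 daily for several days. Replica plate colonies each day, taking the first that fail on gentamicin. Check by PCR that both genes and the vector are gone, using internal primers too.

Get genomes for the ancestor and for the strain before and after curing, because sibling clones share any construction mutations. Test each surprise in two ways: see whether expressing the intact gene slows the cured strain, and whether disrupting it in the ancestor changes swimming.

Then compare swimming and growth with vector-free wild type and singles, omitting gentamicin and arabinose.

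How often this works is unknown. If only a control strain sheds the vector, or cured cells are very sick or need suppressors, deplete and measure the leftover protein.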